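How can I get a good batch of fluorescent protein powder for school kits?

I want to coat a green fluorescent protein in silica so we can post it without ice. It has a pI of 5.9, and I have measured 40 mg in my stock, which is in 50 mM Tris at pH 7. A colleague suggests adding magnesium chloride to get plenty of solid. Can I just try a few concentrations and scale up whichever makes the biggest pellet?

Pellet size can send you the wrong way, because magnesium can increase precipitation while most of your protein stays uncaptured. Plain Tris is a poor bet too. With a pI of 5.9, you may get virtually nothing that a filter retains, and attaching a basic domain would not reliably help.

Move the protein into 50 mM glycine at pH 7.4, leaving out both Tris and magnesium. Capture can then be close to complete. Keep checking the pH, because glycine is a very weak buffer in that range.

This has been tried on very few proteins, so check yours with three 1 mL reactions at 1 mg/mL. Use glycine in one, Tris in another, and Tris plus 20 mM calcium chloride, the better fallback salt, in the third. Give each a blank without protein. Add prehydrolysed tetraethyl orthosilicate at 1:50, wait an hour, spin at 14,500 × g and rinse with water.

Now assay the supernatant and rinse. Divide their combined protein mass by the input and subtract that from one. Make your kits with whichever condition scores highest.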